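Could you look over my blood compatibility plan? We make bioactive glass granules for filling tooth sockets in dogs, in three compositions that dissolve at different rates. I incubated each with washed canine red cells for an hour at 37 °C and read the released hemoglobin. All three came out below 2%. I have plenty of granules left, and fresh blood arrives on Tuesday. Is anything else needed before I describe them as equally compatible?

Yes, use Tuesday's blood for a 24-hour incubation. Dissolving glass keeps changing the liquid around it, so compositions that tie at one hour may cause heavy and very unequal lysis by the next day.

Set up separate triplicates for 1 and 24 hours at 37 °C, keeping granule mass, buffer and cell suspension constant. Each time needs its own saline control, water-lysed control and cell-free granule blanks, because cells age and granules shed debris. Pellet the cells, respin the supernatant, and take A as absorbance at 541 nm minus that at 700 nm, less the matching blank. Percent hemolysis is 100 × (A_sample − A_saline)/(A_water − A_saline), using controls of the same age.

Report both times and rank the glasses on the later one. Record pH, check that the granules do not remove color from dilute lysate overnight, and repeat with fresher cells if the saline control reddens.

Evidence for this delay is thin and comes from another material, so your run must settle whether it applies. Closed tubes probably overstate what a socket would experience.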